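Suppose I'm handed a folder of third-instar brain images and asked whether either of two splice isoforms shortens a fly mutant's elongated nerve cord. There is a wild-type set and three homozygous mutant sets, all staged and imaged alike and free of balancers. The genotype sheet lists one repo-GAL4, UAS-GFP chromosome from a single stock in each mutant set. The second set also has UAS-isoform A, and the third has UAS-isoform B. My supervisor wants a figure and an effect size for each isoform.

Most people would start by subtracting each isoform's mean cord length from that of the first mutant set, and here that is right.

The subtraction misleads when the rescue animals carry a driver chromosome that the baseline animals lack. Such a chromosome can worsen a mutant, and the added length can hide the shortening from a transgene. On this sheet, though, all three mutant sets have one copy of the same driver and reporter chromosome. Whatever it contributes, for whatever reason, is already in my baseline. Only the isoform transgene distinguishes the sets.

So I'll trace every cord between the same landmarks, and call the first mutant set's mean D and the wild-type mean W. For each isoform's mean R, I'll give D − R with its confidence interval, and (D − R)/(D − W) as the fraction rescued.

The folder holds what I need for this question. I'll plot individual larvae for all four sets and send the figure with the two estimates.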